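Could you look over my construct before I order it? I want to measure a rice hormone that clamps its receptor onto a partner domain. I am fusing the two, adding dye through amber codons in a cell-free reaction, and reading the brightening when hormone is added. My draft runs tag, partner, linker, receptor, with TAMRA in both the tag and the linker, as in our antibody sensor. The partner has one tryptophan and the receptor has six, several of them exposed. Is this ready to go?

Your exposed tryptophans are mostly on the receptor, far along the chain from the N-terminal dye. They quench only at close contact, so reorder it as labelled tag, eight-residue flexible spacer, receptor, fifteen-residue flexible linker, partner. Remove the linker's amber codon. Two dyes help some antibody sensors, but here they may quench each other with or without hormone, shrinking the response. Extra quenching helps only if binding releases it. This advice rests on one other domain pair, so compare fold brightening at saturating hormone in both orders if you can.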